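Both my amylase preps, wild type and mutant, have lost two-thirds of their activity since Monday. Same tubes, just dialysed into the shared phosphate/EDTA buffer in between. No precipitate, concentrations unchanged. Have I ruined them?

Probably not. Most alpha-amylases need bound calcium for activity and stability, and EDTA strips it out, which would explain both preps dropping together. The loss is often reversible if they have stayed cold.

Dilute a little of each into 20 mM MOPS or HEPES, pH 7, with 50 mM NaCl and 5 mM calcium chloride, keeping calcium well above any carried-over EDTA. Assay after an hour at room temperature and again after a night in the fridge, alongside untreated samples. Use an assay buffer free of phosphate and EDTA, and don't add calcium straight to the stocks, because calcium phosphate will precipitate.

If activity returns, dialyse both preps against the MOPS or HEPES buffer with NaCl to remove phosphate, then against two changes containing 2 mM calcium chloride. The salt also supplies chloride, which animal amylases need for full activity. Do this soon and at 4 °C, since calcium-free amylase is vulnerable to heat and proteases.

If nothing recovers, check the shared buffer's pH and run a commercial amylase or undialysed sample with fresh starch to exclude an assay problem. If that control is normal, make fresh preps with calcium present. I would also remake them for the final comparison if recovery is only partial, because unequal recovery could look like an effect of the mutation.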